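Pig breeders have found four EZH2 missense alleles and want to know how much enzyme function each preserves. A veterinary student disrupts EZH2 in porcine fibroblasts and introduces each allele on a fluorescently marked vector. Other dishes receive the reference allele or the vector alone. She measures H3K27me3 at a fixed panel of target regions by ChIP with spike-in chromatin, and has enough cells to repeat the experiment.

**1. Which cells should define no activity?**

She should use knockouts rescued with catalytically dead pig EZH2, mutated at the position matching human Y731F. Vector-only cells can accumulate EZH1, which subsides when either working or inactive EZH2 is supplied. Their apparent compensation is missing from rescued cells, so they can set the floor too high.

**2. How should she calculate the scores, and how much could it matter?**

She repeats all arms together at matched, near-endogenous expression and takes 100 × (allele − dead)/(reference − dead) within each replicate. If vector alone sits at fraction f on this scale, subtracting it converts true activity a into (a − f)/(1 − f). Supposing f were 0.25, a half-active allele would read as one-third active.

**3. What must she verify?**

She should confirm expression and PRC2 assembly for every construct and blot EZH1 in every arm. An allele that fails to assemble should be flagged and compared with vector alone. The EZH1 explanation rests on correlation in one human line, so she should measure f in her fibroblasts.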